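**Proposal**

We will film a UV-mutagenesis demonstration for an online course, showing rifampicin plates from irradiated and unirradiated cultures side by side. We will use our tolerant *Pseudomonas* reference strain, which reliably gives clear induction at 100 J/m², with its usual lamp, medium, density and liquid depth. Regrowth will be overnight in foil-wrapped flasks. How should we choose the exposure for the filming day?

**Review**

Picking one forceful setting raises the possibility of overshooting, since many processes deliver less beyond an optimum. A magnetically driven mill, for instance, can leave dried root coarser at top speed than at a middling one. In sensitive pseudomonads, 100 J/m² can hide induction that is plain at 5 J/m², probably through excessive killing, so a negative says little about their Pol V polymerase.

That trap requires a strain whose response disappears at the chosen dose. Yours responds clearly there under these very conditions, and the film needs only a visible difference. Use the customary 100 J/m², with no dose series. Split mid-exponential cultures into exposed and unexposed portions, regrow as proposed, and display resistant colonies divided by total viable counts for each.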